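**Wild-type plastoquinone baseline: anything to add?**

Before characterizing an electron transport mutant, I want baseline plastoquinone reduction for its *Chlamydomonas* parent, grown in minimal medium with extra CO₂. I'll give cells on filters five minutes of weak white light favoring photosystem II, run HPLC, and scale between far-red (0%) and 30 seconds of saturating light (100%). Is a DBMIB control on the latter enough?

**Best answer:** No. With or without DBMIB, expect that reference to leave about half of total plastoquinone reduced, against roughly two-thirds under your weak light. A baseline trimmed to 100% could hide a difference from your mutant.

Split every wild-type replicate across two filters, match their handling times, and compare your most reducing light with saturation. If your light consistently wins, the reference isn't your maximum. Try leading with plastoquinol divided by total plastoquinone, which needs no references but does count stored material. Then give your scaled percentages, however high they run.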